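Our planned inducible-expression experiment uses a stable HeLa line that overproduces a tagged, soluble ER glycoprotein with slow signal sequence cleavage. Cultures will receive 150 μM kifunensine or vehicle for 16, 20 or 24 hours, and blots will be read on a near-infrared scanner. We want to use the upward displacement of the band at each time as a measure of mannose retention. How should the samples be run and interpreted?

Retained mannose is the first expectation, but displacement alone cannot identify a modification. Tagged EDEM1 overexpressed in 293 EBNA cells can stay shifted after N-glycan removal following long, high-dose treatment. Treat that as a risk for this protein and check it.

1. Collect a vehicle culture at every time, so that each comparison has the same induction period.
2. Denature the lysates and incubate each with and without PNGase F, following the supplier's instructions. This lets you compare the protein with and without N-glycans.
3. Run each set of four on one gel. Keep digested lanes adjacent and target amounts similar, because uneven loading can distort small gaps.
4. If the digested bands co-migrate, assign that shift to N-glycans and stop. Otherwise, repeat with more enzyme or time to exclude incomplete digestion. Extra Man9 among released glycans is no substitute, since it proves retention without explaining the whole shift.
5. If a persistent gap matters, test for the membrane anchoring that an uncleaved signal sequence could provide. Delayed cleavage is only a possibility, as is a modification that PNGase F cannot remove. Hold microsomes in 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes. Spin over a 0.3 M sucrose cushion at 52,000 rpm for 15 minutes in an S55A2 rotor.
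6. Blot both fractions, using calreticulin as the soluble marker and calnexin as the membrane marker. Include vehicle cells, because the anchored form can predominate without drug. Check detergent solubility separately, because aggregates can also pellet.
7. To identify the N-terminus, try N-terminal mass spectrometry first, since extraction cannot identify it.
8. Wherever a gap survives complete digestion, report a contributor beyond N-glycan mannose. Name the signal sequence only if you have direct evidence.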